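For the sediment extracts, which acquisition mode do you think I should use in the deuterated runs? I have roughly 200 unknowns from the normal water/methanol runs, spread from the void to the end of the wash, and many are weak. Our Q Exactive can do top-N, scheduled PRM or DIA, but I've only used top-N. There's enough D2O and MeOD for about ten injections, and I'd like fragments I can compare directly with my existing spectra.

I'd stay with top-N, driven by an inclusion list of predicted deuterated masses. It gives spectra directly comparable with yours and tolerates retention shifts. Scheduled PRM can miss peaks that move, particularly in the wash, while DIA mixes fragments too heavily for weak sediment unknowns.

For one polarity, I'd spend the injections like this:

1. Use two for a blank and a full-scan run of pooled extract, spiked with a few known compounds to check exchange. Find each unknown's new retention time and mass, searching in steps of 1.0063 Da and allowing one extra for [M+D]+ or one fewer for [M-D]-. For wash peaks, search from two minutes before the gradient ends to beyond their normal time, since long-tailed surfactants can elute up to about 10 minutes earlier in D2O/MeOD while other compounds stay put. Include a late surfactant in the spike to check this on your column.
2. Use four for top-5 runs with the observed masses split into lists of about 50, using the extracts where they are strongest. Allow 1 minute either side of the new times, and 2 to 3 minutes in the wash. Keep the wide window for wash peaks you haven't located.
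3. Use three for PRM on weak targets still missing, now that you know where they elute, with no more than about five overlapping.
4. Keep one for a repeat.

Match your original collision energies and MS/MS resolution. Isolate about 1 to 1.5 m/z to limit partly exchanged neighbors, allow 100 to 200 ms injection time, and set dynamic exclusion to about one peak width. Turn off isotope exclusion, which can reject deuterated precursors.

Reserve solvent for priming and equilibration. Take hydrogen counts from the precursors, since deuterium can scramble during fragmentation.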